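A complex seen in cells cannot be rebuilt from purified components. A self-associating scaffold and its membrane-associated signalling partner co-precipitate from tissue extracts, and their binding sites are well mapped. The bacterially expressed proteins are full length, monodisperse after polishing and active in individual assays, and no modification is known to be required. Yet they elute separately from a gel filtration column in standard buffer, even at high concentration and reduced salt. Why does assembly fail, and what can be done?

Most likely the interaction is individually weak and relies on avidity. In cells, scaffold oligomers meet partners concentrated on a membrane, whereas gel filtration dilutes the proteins and separates any that dissociate quickly. There are three causes to consider, in this order:

- Clustering is missing. Polishing may have discarded the binding form. Bacterially expressed gephyrin, for example, needs its higher oligomers or added brain lipids to hold SH3-lacking collybistin through gel filtration, and does best with both. Other pairs may differ, so test each soluble scaffold pool with and without brain lipids in detergent micelles, running each protein alone too, since lipids can shift elution. Alternatively, present the partner on liposomes containing its preferred lipids, or attach it through a His tag to about 5% nickel lipid, and test scaffold recruitment by flotation.
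- A binding site is masked. Full-length signalling proteins are often autoinhibited, so try an opening mutation, a truncation or the physiological activator. An opened partner may still need oligomers or lipid.
- A cellular factor is missing. Co-precipitation can depend on a stabilising third protein or an unrecognised modification. Add tissue extract to a pull-down and identify what is recruited by mass spectrometry.

The quickest discriminator is an equilibrium assay, such as fluorescence anisotropy, titrating to about 100 µM and comparing mapped fragments with full-length proteins. Weak binding by both suggests avidity, binding by fragments alone suggests masking, and no binding calls for the oligomer, lipid and extract tests. Include a binding-site mutant as the negative control.

If you need a stable soluble complex, dimerise the partner, join the binding regions with a flexible linker, or co-express both proteins in insect cells.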